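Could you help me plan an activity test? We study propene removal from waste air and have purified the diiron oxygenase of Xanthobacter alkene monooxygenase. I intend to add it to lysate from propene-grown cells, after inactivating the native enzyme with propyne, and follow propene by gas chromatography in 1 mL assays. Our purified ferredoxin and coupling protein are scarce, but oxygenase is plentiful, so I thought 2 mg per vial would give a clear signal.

Use much less to begin with. The lysate holds a limited supply of partner proteins, and excess oxygenase can lower the total rate, probably by tying them up in incomplete complexes. Even 0.25 mg per mg of lysate protein can make a sound preparation appear inactive.

1. Measure the lysate protein and put 3.3 mg in each assay.
2. Set the central dose as oxygenase mass = 0.1 × lysate protein mass, or 0.33 mg. Also test about 0.08, 0.17 and 0.66 mg. This series is the most important step, because the ratio comes from limited work on isoprene monooxygenase and your optimum may differ.
3. Before adding oxygenase, incubate the lysate for 15 minutes at pH 7 with 1% headspace propyne, 5 mM NADH and 5 mM DTT. Then exchange the headspace.
4. Include inhibited lysate alone, mock-treated lysate and a buffer blank. Add 0.66 mg of oxygenase to another mock-treated vial, where a drop in rate will show that the preparation inhibits.
5. Add propene, trying about 200 ppmv first. Equilibrate at 30 °C, start with NADH and sample every 3 minutes for 15 minutes.
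6. Plot rate against dose. Where the rise is proportional, calculate (rescued rate − inhibited rate) / mg of oxygenase added. Report this as apparent specific activity, since it also depends on partner supply.

If no dose restores consumption, go lower, or add your ferredoxin and coupling protein, each equimolar with the oxygenase. The dose limit need not hold when the partners rise too. Keep the lysate as your reductase source, because a substitute may reduce ferredoxin without supporting turnover.

Should that also fail, check for two irons per αβγ unit and look on a gel for the small γ subunit, which can be missing from an earlier gel filtration peak.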